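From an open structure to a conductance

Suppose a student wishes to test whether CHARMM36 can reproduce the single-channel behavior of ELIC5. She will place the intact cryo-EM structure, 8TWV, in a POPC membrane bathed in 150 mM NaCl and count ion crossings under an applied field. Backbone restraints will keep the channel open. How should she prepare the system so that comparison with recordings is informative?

A current computed under restraints reflects the particular conformation being held. For ELIC5, the deposited conformation passes outward current correctly but inward current about fourfold too weakly, although recordings are nearly symmetric. The student could easily blame this entirely on the force field.

She should therefore let the protein settle before choosing what to hold. After 5 ns with backbone restraints of 5 kcal/mol/Å², a 20 ns release and 25 ns of equilibration, she runs four replicates of about 1 µs. These have neither voltage nor backbone restraints, and the agonist is retained at 0.25 kcal/mol/Å². Beyond the RMSD plateau at 500–600 ns, she selects at least two frames that remain open. Each becomes a new backbone reference, at 5 kcal/mol/Å², for triplicate 150 ns runs at 0, ±100 and ±250 mV.

This brings inward conductance close to experiment and cuts the rectification ratio by over half, while outward conductance becomes roughly 1.75 times the recorded value. She should base her assessment on both branches of this relaxed curve.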